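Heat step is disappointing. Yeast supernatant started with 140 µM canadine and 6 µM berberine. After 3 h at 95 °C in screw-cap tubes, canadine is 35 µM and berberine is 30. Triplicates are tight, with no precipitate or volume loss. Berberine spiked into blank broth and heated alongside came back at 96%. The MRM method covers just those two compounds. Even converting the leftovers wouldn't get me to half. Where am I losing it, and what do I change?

Most likely you are stopping too early. You consumed 105 µM and gained 24, leaving 81 unaccounted for, and the spike shows berberine survives at least 3 hours. Canadine disappears at the first step of a four-electron oxidation, so much of that 81 is probably in intermediates that your MRM can't see and that yield berberine slowly. The leftover canadine therefore doesn't cap your yield. Side reactions are my next bet, then canadine sticking to the tubes.

Heat replicate capped tubes with equal air headspace at 95 to 98 °C for 0, 3, 12, 24, 36 and 48 hours. Plan on about 36 hours, which can give severalfold more berberine, and stop when it levels off between samples many hours apart. Track net yield as (berberine − 6)/140, currently 17%. The final yield varies widely between broths, so passing half isn't guaranteed.

Berberine rising by more than canadine falls over an interval points to intermediates. You can also run full scans. Alongside canadine at m/z 340 and berberine at 336, look for 338 (a dihydro intermediate) and 352 or 356 (oxygenated products). Also rinse an emptied tube with acidified methanol and assay that.

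If 338 persists, give it more air, using a vessel one-fifth full with shaking. If berberine plateaus low and side products dominate, compare pH 3, 5 and 7 at 70 and 95 °C, scoring net yield at the plateau. Include canadine in plain buffer, since clean conversion there means you should capture it on resin before heating. If the rinse contains the missing material, switch to glass.

If the yield still levels off below half, extract the canadine from unheated supernatant and oxidize it with iodine in warm ethanol, starting at two to three equivalents. Quench with thiosulfate and assay any solid too, because berberine iodide is poorly soluble.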